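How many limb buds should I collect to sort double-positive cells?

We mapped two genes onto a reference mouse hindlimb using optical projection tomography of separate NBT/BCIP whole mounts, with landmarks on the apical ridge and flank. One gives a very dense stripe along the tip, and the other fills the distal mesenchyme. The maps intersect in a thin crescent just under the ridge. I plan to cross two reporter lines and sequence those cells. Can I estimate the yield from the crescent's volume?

Confirm that those cells exist before breeding anything. Dense stain blots out the autofluorescence of the ridge, depriving the alignment of its landmarks. You might guess that this would move the stripe outward, away from the other domain. It actually ends up in the mesenchyme, producing a crescent like yours even when no cell expresses both genes.

Look at your unwarped scans first. If you need a better map, do the following.

1. Change the detection of the ridge gene, which matters most. Use a peroxidase-linked antibody and fluorescent tyramide, and skip glutaraldehyde because it raises background.
2. For the mesenchymal gene, scan a range of development times. Pick one that shows the pattern without punching holes in the anatomy.
3. Fix unstained references of the same stage in 4% paraformaldehyde with 0.2% glutaraldehyde for stronger autofluorescence.
4. Set landmarks on the ridge, at the flank junction and at proportional distances along the axes. Fit a thin-plate spline to the anatomy, verify it against the reference, and pass the signal through that same warp.
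5. Combine about four or more embryos per gene, voxel by voxel. The median is conservative and resists outliers, while the mean shows more extent but favours strongly stained specimens. Neither cancels a shared artefact.
6. Process known ridge-only and adjacent mesenchyme-only markers identically. The evidence for tyramide's benefit is thin, and their overlap tells you how much error remains. A crescent of similar thickness is unresolved.
7. Double-label one specimen and examine sections. Fluorescence can lessen false overlap, but warped maps still cannot reliably tell touching layers apart, and your stripe gene might truly be expressed in both.

If you find double-positive cells, estimate yield from counts in those sections. Don't predict reporter brightness from the purple stain either, since it compresses high expression and isn't comparable between embryos.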